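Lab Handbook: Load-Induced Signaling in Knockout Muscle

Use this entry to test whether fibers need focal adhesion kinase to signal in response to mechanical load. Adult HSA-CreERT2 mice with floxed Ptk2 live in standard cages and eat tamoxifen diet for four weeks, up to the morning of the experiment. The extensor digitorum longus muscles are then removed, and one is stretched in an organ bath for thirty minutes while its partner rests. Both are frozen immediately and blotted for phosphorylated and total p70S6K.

HSA-CreERT2 deletion stays within fibers as long as satellite cells are quiescent. Days of overload in a living mouse generate differentiating progeny that tamoxifen may also recombine, which is why those experiments require dosing to end beforehand. Here the muscle is undisturbed throughout dosing, and half an hour in a bath allows neither differentiation nor fusion. Follow the normal procedure.

1. Feed the diet as scheduled, because a washout would add no cell specificity.
2. Give Cre-negative littermates the same diet, so that drug effects are shared.
3. Confirm loss of the kinase in the resting muscle, since protein can outlast its gene. Expect some signal from nonmuscle cells.
4. Inspect a spare muscle for embryonic myosin and central nuclei when establishing the line, to confirm that it is not regenerating. Findings on progenitor recombination differ between labs, so check sorted myogenic cells if you see regeneration.
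5. Calculate the phosphorylated-to-total ratio, and compare the stretch response between genotypes using each mouse's resting muscle as its baseline. Attribute a difference to deletion in existing fibers, because no new nuclei have arrived.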